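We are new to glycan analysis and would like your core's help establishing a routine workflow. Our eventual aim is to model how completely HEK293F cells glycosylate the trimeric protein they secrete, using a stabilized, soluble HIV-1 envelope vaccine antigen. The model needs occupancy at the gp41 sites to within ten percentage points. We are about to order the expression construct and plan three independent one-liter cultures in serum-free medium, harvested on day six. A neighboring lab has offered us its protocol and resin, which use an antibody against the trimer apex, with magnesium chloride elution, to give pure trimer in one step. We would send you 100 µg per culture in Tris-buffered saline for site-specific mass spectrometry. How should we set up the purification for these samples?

Let's start with what the model should describe, which is the trimer the cells secrete. Mass spectrometry sees only what we purify, so we need the purification to be indifferent to glycan occupancy.

Could magnesium chloride be the problem? It won't remove covalently attached glycans, and we exchange it for Tris-buffered saline anyway. Serum-free medium limits contaminants, and 100 µg is normally ample. Three cultures will show variability, although all three would share any purification bias.

That brings us to the antibody. Apex antibodies generally recognize a closed conformation and contact glycans, particularly at N160. We might feel safe because gp41 lies at the other end of the trimer, but distance doesn't establish independence. Skipped sites may occur together on a molecule, and gp41 occupancy may influence folding and therefore apex binding. We could get beautifully pure, reproducible material that misrepresents the secreted trimers. We don't know that this happens with your antigen, but nothing here bounds the error below ten points.

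Would a lectin help? That selects on glycans directly. Size exclusion alone would struggle with crude medium. Since the construct hasn't been ordered, though, we can add a peptide tag almost for free. It will also capture monomers and aggregates, which size exclusion can largely remove. Some imperfectly folded trimers will remain, but they belong in a model of secreted trimer.

So we would order the construct with a C-terminal Twin-Strep tag on a short flexible linker that adds no glycosylation site. We would block the medium's biotin, capture on Strep-Tactin, run size exclusion in Tris-buffered saline, and submit the whole trimer peak from each culture separately. As a single check, we would pass some of one preparation over your neighbors' resin and compare gp41 occupancy in the input and eluate.

We're fairly confident that the tag will give the more representative sample, though unsure whether the antibody's bias would actually exceed ten points.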